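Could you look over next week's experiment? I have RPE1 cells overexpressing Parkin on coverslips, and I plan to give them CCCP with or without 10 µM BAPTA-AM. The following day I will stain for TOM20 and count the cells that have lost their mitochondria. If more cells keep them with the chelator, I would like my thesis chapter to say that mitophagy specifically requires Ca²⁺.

Use 5 µM instead. In these cells, 10 µM BAPTA-AM markedly reduces general autophagic flux. Clearance needs autophagy, so retained TOM20 at that dose cannot show a mitophagy-specific need for Ca²⁺. At 5 µM, expect weaker inhibition with no detectable flux change. If you change dose or cell line, first check LC3 accumulation with bafilomycin A1. Even the 5 µM effect could be off-target, so your chapter needs evidence without BAPTA. Silence the mitochondrial Ca²⁺ uniporter, give the knockdown its own flux control, and count those coverslips before claiming a Ca²⁺ requirement.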